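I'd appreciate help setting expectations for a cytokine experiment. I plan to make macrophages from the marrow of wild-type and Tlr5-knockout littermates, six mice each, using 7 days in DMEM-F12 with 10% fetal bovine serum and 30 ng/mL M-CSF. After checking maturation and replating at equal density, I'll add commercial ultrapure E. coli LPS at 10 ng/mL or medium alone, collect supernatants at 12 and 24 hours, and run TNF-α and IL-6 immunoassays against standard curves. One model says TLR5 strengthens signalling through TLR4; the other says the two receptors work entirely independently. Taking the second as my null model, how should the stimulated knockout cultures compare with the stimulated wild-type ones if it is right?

If the receptors work independently, stimulated knockout and wild-type cultures should produce the same amounts of TNF-α and IL-6, within mouse-to-mouse variation, at both 12 and 24 hours. Both should rise far above their medium-only controls, which should be low or undetectable.

LPS signals through TLR4 with MD-2 and CD14, while TLR5 detects flagellin. Under your null model, deleting TLR5 leaves everything needed for the LPS response intact. TNF-α usually peaks early and may be level or falling by 24 hours, while IL-6 tends to persist or keep accumulating, but the genotypes should follow the same course.

Could flagellin in the LPS give wild-type cells an extra stimulus and mimic cooperation? That would require enough contaminant to activate TLR5 appreciably. With ultrapure material at 10 ng/mL, even a generous 0.1% contamination would supply only 10 pg/mL, and mouse marrow-derived macrophages respond weakly to flagellin through TLR5 anyway. It should not change the prediction. Using littermates, checking maturation and replating at equal density also make the cultures comparable.

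Treat each mouse as one replicate and report the knockout-to-wild-type ratio with its confidence interval for each cytokine and time. Independence predicts ratios near one, whereas the strengthening model predicts ratios below one.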